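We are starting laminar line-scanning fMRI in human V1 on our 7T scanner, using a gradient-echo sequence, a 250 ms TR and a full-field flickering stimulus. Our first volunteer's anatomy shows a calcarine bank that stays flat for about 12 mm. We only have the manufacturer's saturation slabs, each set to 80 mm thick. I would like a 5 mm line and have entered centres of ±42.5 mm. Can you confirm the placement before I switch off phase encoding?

Your arithmetic gives a 5 mm gap, but the line could be far wider. Slabs that thick leave signal well inside their drawn borders, and it will all collapse into your laminar profile.

Leave phase encoding on for a calibration at your functional timing. Acquire one image without slabs, then start at your present gap and reduce it in 2 mm steps. The centres are ±(80 + G)/2 mm, so a gap G of −3 mm puts them at ±38.5 mm. Certain systems narrow sufficiently with a positive gap, whereas others require such overlap. Continue only while enough centre signal remains.

Average roughly ten cross-line profiles per image. Determine the half-maximum width, retained centre signal, and share of signal outside both that width and your intended 5 mm. Choose the narrowest line with adequate temporal SNR and publish its measured width.

I would accept 6–9 mm for your flat, broadly activated bank. Squeezing further suppresses the line itself, and a usable 4 mm calls for custom sharp inner bands plus thick outer bands. Inspect width, centring and residual fat at every visit.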